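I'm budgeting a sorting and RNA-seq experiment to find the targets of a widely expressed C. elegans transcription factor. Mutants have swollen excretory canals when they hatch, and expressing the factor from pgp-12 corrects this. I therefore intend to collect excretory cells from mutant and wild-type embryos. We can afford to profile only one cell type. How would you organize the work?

In embryos, pgp-12 and glt-3 reporters are active beyond the excretory cell. Your factor might therefore rescue from another tissue, in which case you would sequence downstream responses and miss the relevant direct targets. Such false rescue has not been shown, but check before spending the budget.

Begin by following a reporter for your own promoter fragment through canal outgrowth in whole embryos, at the rescue construct's copy number. If it appears elsewhere, try rescue from the 785 bp T28H11.8 promoter, whose detectable activity is restricted to the excretory cell from threefold onward.

You can also drive ZIF-1 with that promoter to remove endogenously ZF1-tagged factor, confirming that adjacent nuclei keep it. Include driver-only and tag-only controls. Even without a driver, the embryo's ZIF-1 removes tagged protein from early somatic cells, so cross in zif-1(gk117) if the factor is needed early.

Commit to excretory cells if the new rescue works or depletion causes swelling, and sort with a marker verified in embryos. Negative results leave the choice unresolved, because this promoter may start too late.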